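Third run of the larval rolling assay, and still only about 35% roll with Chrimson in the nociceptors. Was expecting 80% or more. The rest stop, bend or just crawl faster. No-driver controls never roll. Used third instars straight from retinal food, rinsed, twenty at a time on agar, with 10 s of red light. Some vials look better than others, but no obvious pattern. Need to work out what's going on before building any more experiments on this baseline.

My best bet is that the nociceptors are underdriven, since stopping, bending and fast crawling are typical of weak activation. With vials differing, I suspect retinal first. I'll make fresh food with 0.5 to 1 mM all-trans retinal, added once cooled, and rear larvae on it in foil from hatching.

Next is dim or uneven light. I'll measure across the agar, aiming for roughly 0.5 mW/mm² at 620 to 630 nm as a starting point, and test five larvae at a time in the center. Third is genotype, because a balancer or floating transgene in either parent could leave half the larvae without expression. Checking non-rollers for the fluorescent tag will settle that, and if it's missing I'll reset the cross from verified stocks.

The quickest test is to retry today's non-rollers, after a few minutes' rest, with the LED much closer. If they roll, more light may be all I need. If they're fluorescent and still don't, I'll compare old and fresh retinal food at three intensities, about 30 larvae each, scoring by vial.

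For that run I'll use timed lays and uncrowded, feeding third instars, with a thin water film on the agar, since dry surfaces hinder rolling. If I'm still well short of 80%, I'll try a stronger nociceptor driver or two copies.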